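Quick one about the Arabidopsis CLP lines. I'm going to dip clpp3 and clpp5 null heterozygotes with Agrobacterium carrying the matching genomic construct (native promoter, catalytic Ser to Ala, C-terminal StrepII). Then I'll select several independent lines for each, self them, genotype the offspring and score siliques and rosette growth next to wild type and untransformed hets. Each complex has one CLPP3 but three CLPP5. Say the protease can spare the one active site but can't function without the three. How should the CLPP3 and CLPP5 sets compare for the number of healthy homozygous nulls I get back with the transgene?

You should get healthy homozygous nulls from the CLPP3 lines and none from the CLPP5 lines.

Inactive CLPP3 can still fill its place in the ring, and on your assumption the complex can spare that site. After selfing a heterozygote with one unlinked insertion, expect about 3/16 of the offspring, or a quarter of the transgene carriers, to be rescued nulls with essentially normal rosettes. In a clpp5 null, the transgene leaves all three sites dead, so those embryos should still abort. Roughly a quarter of the seeds in those siliques will fail, and the survivors will run about two heterozygotes to one wild type at that locus.

Could the tag change that comparison? It would have to cripple CLPP3, since the CLPP5 construct won't rescue either way. That's unlikely for StrepII, which adds only eight residues at the C terminus, away from the catalytic site. Your independent lines should cover the occasional poorly expressed insertion, so expect rescue in most CLPP3 families, and no CLPP5 rescue however many you screen.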